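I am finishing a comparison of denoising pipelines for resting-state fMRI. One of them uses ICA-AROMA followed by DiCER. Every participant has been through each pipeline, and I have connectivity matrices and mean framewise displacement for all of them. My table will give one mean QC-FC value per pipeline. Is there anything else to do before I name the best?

Yes. Repeat everything from the ICA onward about ten times on the same inputs, using different seeds and re-estimating all later regressors. Compute mean QC-FC separately each time, and put the mean and range in your table.

ICA starts randomly, its effects survive averaging over participants, and DiCER amplifies them. With roughly a hundred people, a rerun can move the score by around 0.1 and flip its sign, although your spread may differ. A fixed seed only hides this. If a rival falls within your range, report that the ranking depends on the run.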